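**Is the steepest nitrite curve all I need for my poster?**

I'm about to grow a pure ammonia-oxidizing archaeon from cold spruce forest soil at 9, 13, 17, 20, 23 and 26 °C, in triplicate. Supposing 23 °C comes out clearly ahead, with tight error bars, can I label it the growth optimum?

Not yet. Cold-adapted soil archaea like yours can lead at one temperature in the first batch, then get slower there with each subculture. Tight replicates won't reveal that, because all three are still in their first batch.

Keep the 23 and 26 °C cultures going at those temperatures, moving 20% v/v into fresh medium at 600–700 μM nitrite. Start with three passages altogether and compare their semi-log nitrite slopes. If both lines keep slowing, do the same at 20 °C. Put the fastest temperature whose slope holds on your poster.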